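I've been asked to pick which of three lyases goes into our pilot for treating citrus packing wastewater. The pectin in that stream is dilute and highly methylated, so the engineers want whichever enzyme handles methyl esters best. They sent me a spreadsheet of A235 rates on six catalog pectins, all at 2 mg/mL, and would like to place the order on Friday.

Those six products have no chain lengths listed. An apparent ester specialist might simply favor a fragmented product, since size can predict rates better than methylation. I'll get size-exclusion profiles, verify ester contents and compare each enzyme across pectins of matching size, buying more if necessary.

Also, 2 mg/mL may be near saturation, while our stream is dilute. Methylation often acts mainly on Km, so the ranking could flip. I'll fit v = Vmax·S/(Km + S) over 0.01–2 mg/mL and choose using the predicted rate at the wastewater's pectin concentration.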